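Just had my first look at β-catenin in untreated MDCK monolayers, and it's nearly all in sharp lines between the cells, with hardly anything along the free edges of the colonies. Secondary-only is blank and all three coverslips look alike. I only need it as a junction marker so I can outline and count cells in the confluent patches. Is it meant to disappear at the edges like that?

Yes, that's exactly how it should look. In untreated MDCK cells, most β-catenin is bound to E-cadherin at contacts between cells. A free edge has no neighbour to form a junction with, so little accumulates there. With a blank secondary-only control and three matching coverslips, you can go ahead and count.

Choose fields inside the confluent patches and leave out the outermost row of cells, whose outlines are incomplete. Use a consistent rule at the image borders, such as counting cells that touch the top and left but not the bottom and right.

If you automate it, Cellpose or a watershed seeded from a nuclear stain works well on this pattern. Check a few fields by hand for merged cells before running the whole set.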